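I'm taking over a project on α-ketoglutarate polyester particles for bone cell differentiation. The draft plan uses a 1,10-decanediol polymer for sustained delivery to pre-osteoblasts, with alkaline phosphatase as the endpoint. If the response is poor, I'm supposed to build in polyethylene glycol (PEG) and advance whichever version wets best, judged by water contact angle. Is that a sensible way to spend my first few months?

This plan keeps the decanediol throughout, and that's the first thing I'd change. In mouse MC3T3-E1 cells, micron-sized decanediol particles can drive alkaline phosphatase down, while those made from 1,8-octanediol drive it up. PEG isn't a dependable fix. Decanediol-PEG particles can fail to raise the marker even when they're more hydrophilic than octanediol-PEG ones, so contact angles could point me to the wrong polymer.

PEG does improve the octanediol material. I can melt 1 g of α-ketoglutarate, 1 g of octanediol and 1 g of 6 kDa PEG, avoiding extra PEG that could make the product water-soluble.

Cell type and purity could alter the picture, so if the group wants decanediol, it gets a direct test in our cultures. That means size-matched particles of both diols at 20, 60 and 120 µg/mL, plus untreated, PLGA-particle and full-hydrolysis free-diol controls. It would have to equal octanediol on day 7 viability and enzyme activity per cell, then hold up on mineralization and macrophage cytokines, before its release rate counted. I'm rewriting the plan around octanediol.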